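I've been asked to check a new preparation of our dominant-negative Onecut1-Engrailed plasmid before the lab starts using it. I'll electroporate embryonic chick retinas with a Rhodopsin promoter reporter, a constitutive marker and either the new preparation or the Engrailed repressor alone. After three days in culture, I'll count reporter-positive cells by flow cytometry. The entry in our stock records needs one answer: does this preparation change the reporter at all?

The natural first move is to compare the fusion with the repressor alone, so let me think about whether that is enough.

It falls short when someone wants to call a rise specific. In chick retina, this fusion lifts several enhancers about 2- to 4-fold, including the unrelated bipolar-cell Chx10 enhancer. A claim about one cell type's program therefore needs unrelated enhancers run alongside.

But my stock entry only asks whether the preparation changes the reporter. A broad rise would count as a change just as a rod-specific one would, so extra enhancers couldn't alter my answer.

I'll use several retinas per effector, with matched DNA amounts, and score the percentage of marker-positive cells expressing the reporter in each. Then I'll divide the fusion mean by the repressor-alone mean and calculate a confidence interval across retinas. With working fusion, I expect Rhodopsin to rise roughly tenfold or more. If the interval excludes 1, I'll record that the preparation changes the reporter, and by how much. Otherwise, I'll hold it back and recheck the DNA.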